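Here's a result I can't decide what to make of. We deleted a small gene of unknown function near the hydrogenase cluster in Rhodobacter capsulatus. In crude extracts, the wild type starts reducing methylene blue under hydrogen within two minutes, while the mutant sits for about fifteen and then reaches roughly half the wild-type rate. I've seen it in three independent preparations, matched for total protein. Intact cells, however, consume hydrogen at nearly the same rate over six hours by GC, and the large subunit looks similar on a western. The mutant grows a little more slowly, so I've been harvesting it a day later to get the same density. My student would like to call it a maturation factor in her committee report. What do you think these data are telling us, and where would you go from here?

It's too early to call it a maturation factor. The lag suggests oxidatively inactivated enzyme slowly reactivating, or residual oxygen being consumed, and the later harvest could explain the difference. Normal uptake in cells argues against a major maturation defect, although gas transfer could be limiting that assay.

- First, harvest both strains in matched exponential growth, including a day-older wild type.
- Prepare extracts anaerobically and preincubate under hydrogen for 30 to 60 minutes. Full recovery would indicate mature but reversibly inactivated enzyme.
- Measure initial uptake in well-shaken cells at two densities.
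- If the difference survives, complement the deletion to exclude polarity, and check large subunit processing and membrane localization.

For the report, I'd write that the mutant shows delayed and reduced hydrogenase activity in extracts.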